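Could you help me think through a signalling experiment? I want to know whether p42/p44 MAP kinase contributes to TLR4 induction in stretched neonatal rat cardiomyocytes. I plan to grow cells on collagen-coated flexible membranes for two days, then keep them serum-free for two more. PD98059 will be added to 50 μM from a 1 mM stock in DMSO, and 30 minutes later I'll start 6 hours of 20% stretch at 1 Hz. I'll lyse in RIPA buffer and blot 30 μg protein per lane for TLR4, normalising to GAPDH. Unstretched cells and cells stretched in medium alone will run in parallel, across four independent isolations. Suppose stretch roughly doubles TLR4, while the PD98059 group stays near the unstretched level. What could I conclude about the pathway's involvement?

PD98059 prevents activation of MEK1, the kinase upstream of p42/p44. It dissolves poorly in water, so it is delivered in DMSO, and the cells receive whatever solvent comes with the dose. That is normally kept to about 0.1–0.2%. Reaching 50 μM from a 1 mM stock is a 1 in 20 dilution, so your cells would sit in 5% DMSO for six and a half hours.

That is roughly 0.7 M solvent. At this level DMSO imposes a large osmotic shock, alters membranes, depresses cardiomyocyte contraction and changes kinase signalling and gene expression. It also scavenges radicals and can dampen inflammatory responses, which could suppress the very induction you are measuring. Serum-starved cells under 20% cyclic stretch may also be injured or loosen from the membrane, so that they no longer experience the full strain.

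Your stretched comparison group receives medium alone, so drug and solvent change together. TLR4 staying near baseline is quite plausible from the DMSO by itself. Normalising to GAPDH corrects for loading, and four isolations show reproducibility, but neither separates those explanations.

You could therefore conclude that stretch roughly doubles TLR4, but you could not attribute the loss of that response to p42/p44 inhibition.

Make a stock of about 25 mM, which gives 0.2% DMSO at 50 μM, and put the same solvent concentration in the stretched and unstretched controls. Simply adding a 5% vehicle group would leave you studying badly perturbed cells. Include unstretched cells with inhibitor, and blot for phosphorylated and total p42/p44 at roughly 5–15 minutes of stretch to confirm activation and its blockade. If TLR4 still doubles with vehicle and stays flat with PD98059, you will have good evidence that the pathway contributes, which a second MEK inhibitor would strengthen.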